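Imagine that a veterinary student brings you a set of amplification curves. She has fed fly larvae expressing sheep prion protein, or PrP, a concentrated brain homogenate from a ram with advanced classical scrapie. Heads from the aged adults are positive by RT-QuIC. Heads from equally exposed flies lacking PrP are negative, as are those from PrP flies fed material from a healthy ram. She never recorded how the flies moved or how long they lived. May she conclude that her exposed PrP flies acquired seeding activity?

The larvae ate concentrated brain, and that is the first thing a prion biologist would pick out. Infected brain produces seeding in these flies that RT-QuIC can detect, so she has chosen a suitable readout.

Why do we bother asking what they ate? Had she fed the ram's blood or plasma, the flies could have lost climbing ability and died early with no detectable seeding in their heads. She would then have needed to compare climbing and survival against matched uninfected blood in both genotypes, and a flat curve could not have cleared the animal. Very dilute brain can fall below the seeding limit too. Neither circumstance applies to her experiment.

So we read her plate in the ordinary way. We check that replicate wells cross the preset threshold in time, and that independent vials agree. The healthy ram controls argue against spontaneous seeding. The negative flies lacking PrP argue against material simply left over from the meal. Yes, she may draw her conclusion, and she has no need to repeat the work with a climbing test.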